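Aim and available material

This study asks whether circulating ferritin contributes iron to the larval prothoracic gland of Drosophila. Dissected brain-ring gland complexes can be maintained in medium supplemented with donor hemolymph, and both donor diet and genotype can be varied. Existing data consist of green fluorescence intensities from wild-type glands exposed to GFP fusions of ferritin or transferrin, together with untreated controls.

The primary outcome will be rescue of iron-starved, trafficking-competent glands produced by gland-specific AGBE knockdown. Rescue means that both red autofluorescence and Alas expression decline against medium-only controls. We will provisionally attribute it to ferritin only if it depends on donor iron feeding, remains after confirmed donor transferrin-1 knockdown, and is not matched by ferric ammonium citrate. Other carriers will remain possible. Missing GFP will count as inconclusive, because ferritin bears about one-thousandth of transferrin's label per iron atom and tagging may prevent uptake.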